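A treatment can wreck a specimen and spare the one feature that a test detects.

Formalin kills the algae that live in corals, which ought to make a viability stain useless. Yet cells that were alive when preserved reportedly still keep out the dye trypan blue, while those already dead admit it. Nobody knows why.

Similarly, a detergent gel ought to strip DNA from the protein p53, even after mild fixation, because the fixative barely reacts with DNA. Yet short DNA pieces travel with the protein, whether bonded or trapped. In both cases, a reasonable assumption about processing underestimates what remains.

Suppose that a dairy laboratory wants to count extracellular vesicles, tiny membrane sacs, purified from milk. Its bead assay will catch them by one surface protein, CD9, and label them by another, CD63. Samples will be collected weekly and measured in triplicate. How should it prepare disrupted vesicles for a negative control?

Here too, processing is expected to erase a signal that needs very little to survive. Disruption stands in for the formalin or the gel, and the durable feature is a patch of membrane holding both proteins. A control full of such patches would stay bright, and a sound assay might be abandoned.

This time the aim is to remove the signal, and the method matters. With plasma vesicles assayed for CD81 and CD63, the detergent Tween-20 at 15% can nearly triple the reading, probably by multiplying fragments that carry both. About 20 minutes of sonication alone brings it near background. Milk vesicles may differ, so the laboratory should sonicate cooled, detergent-free portions for 0, 5, 10, 20 and 30 minutes, assay equal amounts, and look for the earliest plateau near a blank.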